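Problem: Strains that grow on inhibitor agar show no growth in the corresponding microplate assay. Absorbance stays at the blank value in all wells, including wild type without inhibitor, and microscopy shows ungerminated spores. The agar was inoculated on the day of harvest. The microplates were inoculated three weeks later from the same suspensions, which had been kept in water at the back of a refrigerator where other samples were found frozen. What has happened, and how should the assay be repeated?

The spores most likely died in storage, probably by freezing and thawing in water without cryoprotectant. Three weeks in water can also reduce viability by itself. Since even the untreated wild type failed to germinate, this run says nothing about inhibitor sensitivity.

To confirm, spread some old suspension on inhibitor-free agar alongside freshly harvested spores, and put both into the microplate medium. Examine them after overnight incubation. If only the fresh spores germinate, storage was the cause. If both germinate on agar but neither does in liquid, remake the medium, checking its carbon source, supplements and pH. If that fails, check aeration and spore density, since crowded spores can inhibit their own germination.

For the repeat, grow all strains in parallel from master stocks and harvest on the day of the assay. Filter out hyphae, count the spores and adjust to a common density, starting at around 10,000 to 100,000 per mL in 200 µL wells. Include medium blanks, inhibitor-free and solvent controls, and at least three replicate wells. Inoculate inhibitor agar from the same suspensions so the formats are directly comparable, and check germination on plain agar, aiming for about 90%.

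Discard the old suspensions even if a few spores survive, as they would give uneven lag times. Keep future stocks in 20% glycerol at −80 °C and revive them before each assay.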